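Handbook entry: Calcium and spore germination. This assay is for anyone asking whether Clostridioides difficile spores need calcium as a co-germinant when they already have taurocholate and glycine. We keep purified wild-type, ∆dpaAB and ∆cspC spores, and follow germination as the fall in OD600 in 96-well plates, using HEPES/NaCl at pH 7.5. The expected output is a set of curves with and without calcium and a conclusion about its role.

Most people first strip the control of calcium with EGTA or Chelex. However, germination appears to need low-micromolar calcium, probably as a cofactor, so depletion makes the millimolar co-germinant signal look essential. Chelex is untested but could mislead as EGTA does.

1. Make the negative condition with ordinary, untreated buffer, 0.2% taurocholate and 50 mM glycine, labeled "no added calcium." This step matters most because it preserves the trace supply. Give comparison wells millimolar CaCl2.
2. Use ∆dpaAB spores, because wild-type spores release calcium that stimulates their neighbors. Include ∆cspC to measure settling.
3. Look for an OD600 drop of roughly 10–15% in an hour, and confirm it by pro-SleC cleavage. Germination without added calcium shows that the signal is dispensable.
4. Separately titrate 0–50 µM EGTA, sampling closely at 2–10 µM, because background calcium varies.
5. At the lowest dose that largely blocks germination, compare no addition, EGTA, equimolar CaCl2, and both. Rescue, even partial, supports a trace requirement provided that calcium alone does not stimulate.

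Report the cofactor role as an inference, since no target is known and EGTA binds other metals.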